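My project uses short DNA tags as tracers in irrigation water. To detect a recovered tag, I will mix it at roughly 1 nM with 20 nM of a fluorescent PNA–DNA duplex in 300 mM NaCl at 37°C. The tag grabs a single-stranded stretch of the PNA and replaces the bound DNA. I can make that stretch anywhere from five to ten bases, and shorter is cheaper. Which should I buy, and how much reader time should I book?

Buy ten bases and book two hours initially. The familiar shortcut that six bases gives full speed belongs to all-DNA duplexes. With PNA, every base dropped from ten can nearly halve the rate, and even ten barely reaches 10⁵ M⁻¹s⁻¹, a tenth of the usual DNA figure.

Reaching 90% signal takes 2.3 divided by the product of rate constant and duplex concentration. For your 20 nM, expect about 20 minutes at best, or an hour if it runs threefold slower. These are rough guides, so time a pure tag before shortening later bookings.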